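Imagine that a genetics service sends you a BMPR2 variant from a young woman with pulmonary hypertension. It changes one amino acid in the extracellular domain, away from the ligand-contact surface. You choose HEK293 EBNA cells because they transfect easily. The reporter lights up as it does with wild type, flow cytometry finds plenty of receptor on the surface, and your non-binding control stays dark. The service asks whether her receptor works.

So far, you know that it works in a cell chosen for being good at making protein. Such a cell can make a defective receptor look fine on both tests, perhaps by folding what her endothelium cannot. Your dark control offers no protection, since a broken binding site is broken everywhere.

The decisive move is to ask two more kinds of cell. Take endothelial cells, because her disease is vascular, and an unrelated line that is not a production host.

Before you start, look at the residue. Is it buried, a cysteine, or part of a glycosylation site? Any of those raises the possibility of a folding defect.

Now lay out each plate with wild type, empty vector, benign variants, your non-binder and, if you can get one, a mild folding mutant. If that mutant looks normal, those cells cannot clear her variant.

Get wild type signalling first. Full-length BMPR2 may express too weakly, so you can use the short form, though never for tail variants. It signals without added ligand, probably through BMPs from serum or the cells. You therefore starve the cells, titrate DNA below saturation and leave some wells unstimulated.

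Hold construct, readout and timing constant, and measure surface receptor in every host. Correct for transfection efficiency. Then, within each host, subtract empty vector from both variant and wild type, and divide the first difference by the second.

Let each host's benign and pathogenic controls set the pass mark. Two passes mean functionally normal. Two failures mean damaging, however good your original plate looked. Anything else is host-dependent or indeterminate, and you investigate by comparing surface-to-total ratios and glycan maturation.

The evidence behind this warning is slim, the folding idea is unproven, and assay differences could play a part. You can check by running your original cells alongside the others under identical conditions.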